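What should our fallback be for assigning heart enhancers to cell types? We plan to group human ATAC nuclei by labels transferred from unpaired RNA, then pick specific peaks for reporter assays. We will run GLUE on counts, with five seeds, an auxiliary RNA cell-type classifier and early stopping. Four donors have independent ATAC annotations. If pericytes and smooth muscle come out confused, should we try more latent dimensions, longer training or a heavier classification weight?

Best answer. All three options keep an objective that scores class separation in one data type while you need it in another. A model can satisfy such an objective without bringing the unlabelled cells along. It probably does so by stretching the common space along differences that those cells barely show, although that mechanism hasn't been established.

Your auxiliary classifier can thus pull the RNA pericytes away from smooth muscle while leaving their ATAC partners poorly matched. With GLUE, adding it tends to make transfer worse, even for shared types. Pushing harder might only improve the RNA plot, while mixed ATAC groups hide the specific enhancers that you want.

Try removing the classifier first. Unsupervised integration, followed by a vote among 30 RNA neighbours, is the better default anyway. Run your five seeds at zero classification weight and at the planned weight, read both out with that vote, and compare balanced accuracy on annotated ATAC nuclei. I would expect zero to win. If you explore other weights, select on two donors and evaluate on the others, accepting only a gain larger than the spread among seeds. Should the confusion survive at zero, correlate each type's RNA expression with its ATAC gene activity across 2,000 variable genes, since weak agreement tends to accompany poor recall.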